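Until enough time has passed, a slow response cannot be told from a failed one.

In dissected fly brains, activity-regulated genes respond within an hour to firing driven by light or heat. Potassium chloride induces them more slowly, for unknown reasons. A one-hour harvest makes it seem a poor stimulus, although the response is much fuller at ninety minutes.

In mouse marrow cultures, one kind of progenitor yields dendritic cells within a week. Another peaks only after two, probably because it passes through several intermediate stages, and seems barren at the customary harvest. Each misjudgment comes from borrowing a faster case's timetable.

**Worked case.**

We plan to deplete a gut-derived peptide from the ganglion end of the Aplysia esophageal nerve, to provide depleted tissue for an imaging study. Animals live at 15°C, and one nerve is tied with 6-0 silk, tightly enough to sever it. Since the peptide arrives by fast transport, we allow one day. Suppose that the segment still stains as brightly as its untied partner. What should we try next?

The interval here is taken from one rapid process, while the outcome may depend on a slower one. An effective treatment can therefore be rejected before it has acted. Transport supplies the borrowed timetable, and the bright segment resembles the marrow culture harvested in its first week. We might wrongly abandon a sound operation.

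The necessary wait has to come from experience with this nerve, which so far covers one peptide. Staining is unchanged after one day, inconsistent after two and faded after three on the side cut off from the cell bodies, probably through axon degeneration.

Repeat the same operation and fix at 72 hours, keeping both nerves attached to the ganglion. Some staining may remain, and the gut side need not brighten. Judge success by loss of staining in the ganglion-side segment, compared with the same stretch of the untied nerve.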